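## Overnight inocula can hide a colonization defect

When you compete a cell shape or envelope mutant against wild type using only overnight cultures, it is unsafe to read a competitive index near 1 as showing that the gene matters little. In infant mice, a *Vibrio cholerae* mutant can colonize almost normally from a stationary-phase inoculum yet fall about 50-fold behind from an exponential-phase one. Microscopy can mislead too, because cells that are long, wide and branched during growth can look normal in stationary phase.

## Compete both phases

Add an exponential-phase arm, which costs a second group of mice.

1. Grow the mutant and a lacZ-negative wild type separately in LB at 37°C.
2. Harvest exponential cultures at an OD600 of about 0.2 to 0.3 and dilute 1:100 in LB. Dilute overnight cultures 1:1,000.
3. Mix the strains 1:1 within each phase and determine each input ratio.
4. Gavage each mouse with 50 μl.
5. After 24 hours, homogenize the small intestines and plate dilutions, distinguishing strains by lacZ.
6. Divide each output ratio of mutant to wild type by its input ratio. Report geometric means by phase and compare the groups with a Mann-Whitney U test.

A clearly lower index in the exponential-phase arm means that the overnight inoculum hides a defect.

## Why phase matters

Growing cells continually remodel their envelope, and stationary-phase cells generally tolerate stress better. During growth, the *V. cholerae* mutant has less peptidoglycan and greater bile sensitivity than wild type. One possible explanation for the colonization difference is that fragile, growing cells die soon after entering the host. Alternatively, general stationary-phase resistance may protect a metabolically impaired mutant, making shape only a correlate. Competing both phases works under either explanation.

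## Where this applies

This masking occurs with the ΔibaG mutant of LB-grown *V. cholerae* N16961 in the suckling mouse small intestine. Other mutants, species, hosts, doses and time points are untested, so treat masking there as a possibility to rule out. An overnight result remains valid for stationary-phase dosing, and the comparison does not tell you which inoculum better represents natural infection.

By default, compete both exponential-phase and stationary-phase inocula before concluding that a shape or envelope gene matters little for colonization.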